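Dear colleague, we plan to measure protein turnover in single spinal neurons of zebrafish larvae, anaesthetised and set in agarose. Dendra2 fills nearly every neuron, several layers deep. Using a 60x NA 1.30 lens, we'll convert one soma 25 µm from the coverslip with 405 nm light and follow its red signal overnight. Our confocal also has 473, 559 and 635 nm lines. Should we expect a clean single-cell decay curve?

Movement during conversion is the usual worry, but your anaesthetic and agarose take care of that. I'd look instead at the light's route, which passes through responsive material on both sides of the target. A reaction that needs only one beam proceeds along that route, even though a confocal displays just one slice.

Here the violet cone crosses other Dendra2 neurons, so expect red cells above and below yours, even at low power. Their signal could enter your measurement, and you would credit one neuron with the turnover of several.

Use primed conversion, which needs no beam-separating optics with your lens. Blue light prepares Dendra2 for milliseconds and red light converts it, and needing both is probably what confines the effect. Deliver 2–4 µW of 473 nm and 1–2 mW of 635 nm simultaneously, measured at the sample. Scan a 4–5 µm circle inside the soma at about 2 µs per pixel, for several seconds to a minute. Gels suggest a converted zone 4–8 µm thick, so check side views for a lone red cell before starting each curve.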